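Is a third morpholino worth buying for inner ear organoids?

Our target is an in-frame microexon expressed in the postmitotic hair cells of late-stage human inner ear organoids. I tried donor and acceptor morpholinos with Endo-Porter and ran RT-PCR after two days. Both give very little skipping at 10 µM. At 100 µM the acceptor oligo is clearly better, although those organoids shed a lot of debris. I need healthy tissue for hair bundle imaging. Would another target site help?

Before buying anything, give the acceptor oligo a month at a tolerated dose. Your high concentration was useful for ranking the two, but the working concentration should be set by toxicity, even if the early band is weak.

In mature retinal organoids, low-dose skipping can increase for weeks, reaching something like a third of transcripts by week four, or more than half with weekly additions. Slow entry and a lack of dilution by cell division may explain this. Your hair cells could behave similarly, but both the explanation and its extension to the ear are unproven.

To find out, start near 10 µM and confirm that lactate dehydrogenase release stays close to untreated levels. Dose one set once and another every seven days, pair each with a control oligo, and note every medium change. Sample all sets weekly for at least four weeks, plotting 100 × skipped / (skipped + full-length). If the line is still climbing, continue and postpone imaging. If it stays near baseline despite repeated doses, check delivery and then consider a new target site.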